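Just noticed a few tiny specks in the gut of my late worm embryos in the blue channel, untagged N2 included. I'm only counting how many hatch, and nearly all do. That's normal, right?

Yes, that's normal. They're almost certainly gut granules, lysosome-related organelles that appear in the embryonic intestine and naturally fluoresce blue under UV or violet light, which is why untagged N2 has them too.

They won't affect your hatch counts, so carry on. Just count under transmitted light, since prolonged UV exposure can harm embryos.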